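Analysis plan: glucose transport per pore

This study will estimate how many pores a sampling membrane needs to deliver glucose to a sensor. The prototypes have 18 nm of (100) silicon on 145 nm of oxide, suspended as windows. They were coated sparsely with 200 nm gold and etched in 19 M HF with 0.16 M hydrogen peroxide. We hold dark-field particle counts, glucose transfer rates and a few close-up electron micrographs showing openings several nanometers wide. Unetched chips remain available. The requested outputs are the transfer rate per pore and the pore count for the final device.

**1. Establish opening shape before dividing by any count.** At 0.16 M peroxide, large gold particles can migrate across a film this thin, probably because oxide blocks the way down while oxidant remains abundant. The HF excess that gives straight pores in bulk wafers does not prevent this. The resulting slits are narrower than 10 nm but may extend for micrometers. A close-up can therefore show the expected width for an opening with the area of hundreds of pores, inflating transport per pore. We will survey SEM fields several micrometers across and exclude slit-bearing membranes from the estimate.

**2. Make replacements with about 20 mM peroxide.** The fresh etchant will be water, 49% HF and 30% H2O2 in volume proportions of 160:320:1, retaining 19 M HF. We will keep the 200 nm gold, since particles exceeding 1.1 times the film thickness detach in this bath and leave pores of 4–5 nm. After counting particles and protecting exposed backside oxide, we will apply 10–20 µL per chip for about 60 seconds. Full HF controls are mandatory because minor skin contact can be fatal.

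**3. Qualify one chip first.** Support for this concentration is qualitative and may not carry over to our doping. If the wide survey still reveals slits, we will halve the peroxide with HF unchanged and repeat.

**4. Count actual openings.** Differential interference contrast should show circular oxide undercuts of roughly 200–300 nm. Circularity will be the acceptance criterion, and occasional surface tracks alone will not disqualify a chip. With our 145 nm oxide, undercuts wider than 180 nm will be scored as open channels. TEM will supply pore diameters.

**5. Calculate the outputs.** For each accepted membrane, we will measure glucose transfer at a fixed concentration difference and divide by its open-channel count. The device's required transfer rate at that difference, divided by this value, gives the number of pores needed.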